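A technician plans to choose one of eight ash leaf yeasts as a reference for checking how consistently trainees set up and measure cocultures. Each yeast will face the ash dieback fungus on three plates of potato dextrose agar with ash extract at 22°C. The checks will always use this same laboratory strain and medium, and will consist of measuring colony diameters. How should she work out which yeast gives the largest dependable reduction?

Start with what produces a diameter. A colony growing alone reaches a size C, set by its strain, medium, temperature and age. With those held constant and a yeast nearby, it reaches T. The lost growth is C − T, and scaling by the unhindered size gives:

Inhibition (%) = 100 × (C − T)/C.

Some of that loss comes with any neighbor. Even a non-antagonistic isolate takes roughly 15–30% off this fungus's growth, so a candidate earns credit for its margin above that isolate. The formula also requires C to be free to increase, which means measuring before the controls touch the rim.

Next, consider what the number leaves out. It describes the spread of one strain. When yeasts are being chosen for biocontrol, that is too little: moderate inhibition does not predict regrowth on fresh medium, and a yeast that stops one strain from regrowing leaves another largely viable. Such screens need replating and at least two strains.

Here, the chosen yeast will only ever be used to reduce the diameter of this same strain on this same medium. The screen measures exactly the property required. Neither another strain's response nor later recovery could alter the choice, so the ordinary procedure follows:

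1. Set up the three plates per yeast with equal inocula and spacing, along with three of the fungus alone and three with a non-antagonistic isolate.
2. Incubate them together at 22°C.
3. While the controls still have room, average two perpendicular diameters per colony.
4. Calculate inhibition for each plate, using the mean of the fungus-only plates as C.
5. Compare each yeast's mean with the non-antagonistic baseline, and inspect the agreement among its plates.

She should adopt the yeast with the largest consistent margin, using diameters from her one strain.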